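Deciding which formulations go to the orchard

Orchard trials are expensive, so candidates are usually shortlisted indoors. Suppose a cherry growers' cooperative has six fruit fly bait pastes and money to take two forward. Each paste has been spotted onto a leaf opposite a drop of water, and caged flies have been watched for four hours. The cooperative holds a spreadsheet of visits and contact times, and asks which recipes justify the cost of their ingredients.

Every paste was judged against water, which can set the baseline too low. Even a non-nutritive gel can draw and hold flies far better than water, sometimes rivalling bait. Before shortlisting, pair each paste directly with an equal-volume droplet of plain agar that stays raised throughout. Run agar against water separately to measure the response to the blank, since evidence for its size is limited. Report paste-to-agar ratios with confidence intervals, then compare promising pastes head to head. Beating water alone does not show that costly ingredients add attraction.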